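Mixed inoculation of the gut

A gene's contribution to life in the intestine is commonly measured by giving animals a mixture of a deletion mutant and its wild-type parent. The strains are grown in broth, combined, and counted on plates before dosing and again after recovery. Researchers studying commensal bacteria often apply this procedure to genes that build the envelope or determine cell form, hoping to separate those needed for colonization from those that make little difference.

Test both exponential-phase and stationary-phase inocula before judging any such gene unimportant. Overnight cultures are convenient, but a mutant that is malformed during growth may look healthy in them and colonize almost normally. The host cannot be relied on to reveal the fault, since the worst stresses may come before division resumes. A defect can thus be underestimated more than tenfold.

Examine both strains microscopically in each phase, then set up two competitions, with the partners in each sharing a phase. Use plate counts to make the live doses equal, and keep handling uniform. An animal's competitive index is the mutant-to-wild-type ratio recovered divided by the ratio plated from its dose. Compare the competitions on a logarithmic scale, using broth competition and brief bile exposure to help interpret any gap.

Only when both indices approach one is a small role supported, and then only for that model and sampling time. If overnight cultures alone were used, say so. This precaution rests on limited evidence and is most valuable when the mutant's appearance or stress tolerance shifts with phase.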